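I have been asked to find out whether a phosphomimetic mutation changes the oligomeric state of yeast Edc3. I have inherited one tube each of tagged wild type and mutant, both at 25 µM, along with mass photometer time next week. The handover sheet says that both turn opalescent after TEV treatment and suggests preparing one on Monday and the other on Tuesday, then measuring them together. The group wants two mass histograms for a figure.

My histograms will only describe whatever stays dissolved. I would normally add salt, dilute and spin, but Edc3 condenses below micromolar levels and shrugs off salt and glycerol. I could end up comparing two unrepresentative remnants. Arginine should work, although older droplets need more, so staggered preparations could masquerade as a mutation effect.

I will cut small aliquots of both side by side at pH 7.5. Inside the first hour of opalescence, they get pH-adjusted arginine at 0, 50, 100, 250, 500 or 750 mM, at matched protein concentration, with salt and glycerol alongside. After microscopy and a spin, I will divide each supernatant band by its equal-volume unspun band. I need those numbers because imaging evidence alone does not promise recovery.

I want the lowest dose that recovers nearly all of both variants. Provided TEV still cuts, I will digest in it on measurement day and keep it throughout cleanup. I will dilute at the last moment, match blanks and calibrants, check for aggregates, and use two residual arginine levels in case it separates genuine oligomers.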